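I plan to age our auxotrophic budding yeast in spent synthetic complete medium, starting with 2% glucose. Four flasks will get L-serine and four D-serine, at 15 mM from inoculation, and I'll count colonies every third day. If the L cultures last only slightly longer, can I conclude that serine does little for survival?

Both your groups receive something, so the gap between them omits any benefit they share. Fungal geneticists meet this when a strain with a switchable gene is already defective before they switch it off, making the gene seem minor. Your D flasks are that altered starting point, and you could dismiss a substantial effect.

In this system, D-serine itself prolongs survival at 10–30 mM, less than L-serine does, while at 5 mM it matches untreated cultures. Nobody knows why. It cannot substitute for the nutrient, and it works at 10 mM without shifting pH.

Add four unsupplemented flasks, and run both isomers at 5 mM as well as 15 mM. At each dose, report L minus untreated as the total benefit, and L minus D only as the stereospecific advantage.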